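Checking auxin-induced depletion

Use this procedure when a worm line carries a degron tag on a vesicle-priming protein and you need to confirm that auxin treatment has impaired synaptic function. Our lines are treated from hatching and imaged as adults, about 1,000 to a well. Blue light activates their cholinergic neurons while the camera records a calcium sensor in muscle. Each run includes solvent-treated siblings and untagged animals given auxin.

1. Record a baseline and stimulate for two minutes. Brief pulses can miss severe priming failure, since muscle may compensate and peak normally.
2. Remove the illumination offset and express each fluorescence change as a fraction of that well's peak, so that declines are comparable.
3. Average those fractions between 90 and 120 seconds. Values below both controls across three independent runs suggest that usable vesicles run out sooner.
4. Verify the window with a known priming mutant, because this score is unproven and partial depletion may have smaller effects.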